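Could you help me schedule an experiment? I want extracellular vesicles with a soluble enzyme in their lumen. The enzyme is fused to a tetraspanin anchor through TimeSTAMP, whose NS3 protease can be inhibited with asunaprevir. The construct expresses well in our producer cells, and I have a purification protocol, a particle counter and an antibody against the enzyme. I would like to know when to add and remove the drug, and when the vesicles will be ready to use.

The share of cargo that has been cut free is essentially set by the time vesicles are isolated. Those made under asunaprevir hold nearly all of it as fusion, even after washing and several warm days. Retained drug is a possible cause, but it is unproven. Uninhibited cells still load cargo, apparently because some fusion is sorted before the slow cut occurs.

1. Run your main culture without drug throughout, and collect about 48 hours after transfection.
2. Alongside it, grow an uncleaved reference in 3 µM asunaprevir and a control expressing unanchored enzyme.
3. Use or freeze the vesicles as soon as they are pure.
4. Blot lysates and particle-matched samples. Compute free/(free + fusion), but select for the most free enzyme per particle.
5. Confirm that the enzyme survives added protease unless detergent is present.

This advice rests on one anchor and one cargo, so compare aliquots after 0 and 24 hours at 37 °C. If release is poor, make a new batch, ideally with a DnaB mini-intein linker bearing C1A and S155D.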